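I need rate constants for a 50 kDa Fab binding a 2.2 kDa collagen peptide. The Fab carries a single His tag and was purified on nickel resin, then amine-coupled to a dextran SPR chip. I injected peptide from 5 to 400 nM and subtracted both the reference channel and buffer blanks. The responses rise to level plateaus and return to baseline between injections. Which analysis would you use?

Use an ordinary global 1:1 fit across both phases. Separate fits become useful when a Fab hangs from an anti-His surface by one tag and antigen binding appears to release it, producing sagging curves and negative tails that blanks cannot remove. Your Fab is covalently coupled, so its tag plays no part in holding it, and your traces agree with a stable surface.

Fit dR/dt = ka × C × (Rmax − R) − kd × R, sharing ka, kd and Rmax across concentrations and setting C to zero during dissociation. Inspect the residuals and report KD = kd/ka.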